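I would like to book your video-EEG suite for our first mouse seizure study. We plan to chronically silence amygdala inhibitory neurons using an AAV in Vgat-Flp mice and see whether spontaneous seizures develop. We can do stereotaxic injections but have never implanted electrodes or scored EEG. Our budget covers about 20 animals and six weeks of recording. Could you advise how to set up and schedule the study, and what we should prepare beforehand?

I would plan one continuous six-week booking, starting about three months from now, with dates and cage capacity confirmed before you inject. Use four mice to learn implantation and check expression, then eight with the silencer and eight with a matched Flp-dependent fluorophore. All should be Vgat-Flp carrier littermates, randomized and balanced by sex. Carriers can seize after surgery without any silencing, so Flp-negative controls could exaggerate your effect. This may vary by colony and injection site, and your fluorophore group will measure it.

Beforehand, obtain animal approval covering seizures in both groups, single housing and a rescue plan for status epilepticus. Arrange supervised implant training, buy headmounts that match the recording system, and check pilot histology at three weeks. Flp-dependent tetanus toxin light chain suits chronic silencing, starting around 200 nL per side, but it acts as it expresses, leaving no clean baseline. Choose hM4Di only if reversibility or a baseline justifies repeated dosing.

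Inject and implant in one surgery, using two cortical screws plus reference and ground. An amygdala wire catches focal seizures but adds injury and difficulty. Operate on about four mice daily, mixing groups, and start video-EEG after five to seven days, since seizures may begin as expression rises. Sample at 500 Hz or more with infrared video.

Define seizures in advance as evolving rhythmic discharges lasting at least ten seconds. Score blind from the first week, with an experienced reader checking, and finish with histology. Compare weekly seizure frequency between groups, since only an excess over controls can be attributed to silencing. With your booking request, send your preferred dates, protocol status, construct and the animals' ages.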